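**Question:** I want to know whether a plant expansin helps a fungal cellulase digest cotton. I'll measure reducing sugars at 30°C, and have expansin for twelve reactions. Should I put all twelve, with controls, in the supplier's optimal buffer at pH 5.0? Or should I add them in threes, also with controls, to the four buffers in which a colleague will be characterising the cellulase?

**Best answer:** Your first option stakes a general verdict on the enzyme's easiest working conditions. An ability that matters only under strain goes unseen when nothing supplies the strain. Bonds holding two membranes together, for instance, look immobile at rest, yet slide aside when water blisters stretch them.

The supplier's buffer could be your resting state, and twelve replicates might just make you confident in dismissing a useful expansin. For your pair that's only a suspicion, but enhancement can vanish at an enzyme's optimum. The expansin EXLX1 does little for the cellulose-grafting enzyme HTG at its preferred pH of 5.5, while helping most at 4.5 and moderately at 6–6.8.

Join your colleague, provided those buffers bracket pH 5.0, leave measurable activity and include the pH you care about. Don't assume your best value will be 4.5. Check each pH in a scaled-up mock mixture, stay within linear sugar release, and report the ratio and difference of blank-corrected rates at each.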